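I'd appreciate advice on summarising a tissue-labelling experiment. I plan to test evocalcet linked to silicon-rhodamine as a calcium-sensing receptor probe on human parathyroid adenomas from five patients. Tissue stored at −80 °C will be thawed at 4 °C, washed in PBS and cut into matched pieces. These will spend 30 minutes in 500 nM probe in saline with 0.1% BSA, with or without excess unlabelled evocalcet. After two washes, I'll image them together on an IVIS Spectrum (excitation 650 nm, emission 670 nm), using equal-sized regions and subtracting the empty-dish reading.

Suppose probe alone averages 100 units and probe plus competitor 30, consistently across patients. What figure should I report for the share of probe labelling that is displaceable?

Probe entering the tissue can bind receptor, lodge in lipid and thaw-damaged cells, or leave in the washes. Competitor removes the saturable binding, here 70 units. The remaining 30 comprise nonspecifically retained probe plus any tissue background, which an empty dish cannot subtract.

Parathyroid autofluorescence is the obvious candidate for that background. It would cancel in the difference but remain in the denominator, making the true share 70/(100 − B), where B is the unstained tissue reading. However, the characteristic parathyroid glow is excited near 785 nm and emits near 820 nm, well away from this channel. Ordinary tissue background at 670 nm should be small beside staining with 500 nM of a bright dye. For illustration, 5 units would give 74% and 10 would give 78%, while reaching 90% would require about 22. An unstained piece would refine the figure but is unlikely to change its meaning.

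The figure to report is about 70% displaceable, calculated as (100 − 30)/100 for each patient and then averaged. It should be described as the share of dish-subtracted signal displaced by evocalcet, with any tissue background making it slightly conservative.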